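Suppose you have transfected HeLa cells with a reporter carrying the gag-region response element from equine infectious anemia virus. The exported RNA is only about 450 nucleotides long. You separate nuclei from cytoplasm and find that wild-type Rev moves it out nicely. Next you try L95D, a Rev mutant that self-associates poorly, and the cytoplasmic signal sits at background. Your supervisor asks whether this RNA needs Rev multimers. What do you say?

Say yes, and you may be blaming multimerization for a protein being in the wrong place. L95D also loses nuclear localization, so even undemanding transcripts stay behind.

Repeat the experiment with an SV40 nuclear localization signal on the mutant's C-terminus, and stain to see where it goes. Expect somewhat less than wild-type activity anyway, because the repair is incomplete. Or use E109K, which localizes properly but weakens self-association less. Your little RNA may well get out now. Don't extend that answer to other transcripts, though, because longer ones tend to be more dependent.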